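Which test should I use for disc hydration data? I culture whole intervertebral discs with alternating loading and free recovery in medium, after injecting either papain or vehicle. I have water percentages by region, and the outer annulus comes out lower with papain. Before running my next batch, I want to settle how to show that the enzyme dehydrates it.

Most people would start with a paired test of papain against vehicle. That detects a gap but cannot say who changed. Vehicle outer annulus may swell during culture while papain tissue stays near its original hydration.

In your next batch, randomly allocate discs from every animal to measurement before culture. Compare both cultured groups with these, accounting for animal. Claim dehydration only if papain falls below fresh tissue, and attribute any vehicle excess to swelling. Reports of this effect are inconsistent, so use that vehicle-versus-fresh comparison to see whether you have it.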